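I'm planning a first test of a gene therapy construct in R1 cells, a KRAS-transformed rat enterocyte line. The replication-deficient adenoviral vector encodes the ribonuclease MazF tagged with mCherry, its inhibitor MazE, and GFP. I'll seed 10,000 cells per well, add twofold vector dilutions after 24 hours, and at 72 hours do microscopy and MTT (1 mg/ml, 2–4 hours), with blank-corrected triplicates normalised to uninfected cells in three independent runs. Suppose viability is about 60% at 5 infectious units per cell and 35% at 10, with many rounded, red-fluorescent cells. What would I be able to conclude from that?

Your vector first has to enter the cells, and the red fluorescence shows that it does and that the MazF fusion is made. Could entry or the fluorescent proteins alone cause the loss? Uninfected wells can't separate those effects from MazF, but they would have to remove 40–65% of the signal at only 5–10 infectious units per cell. A replication-deficient adenovirus in rat cells is normally well tolerated at those doses, as is mCherry, so a large contribution is unlikely unless your stock is unusually toxic.

Once made, MazF is either bound by MazE or free to cleave RNA. Rounded red cells and a dose-dependent decline fit with enough escaping inhibition to harm the cells.

Finally, MTT becomes formazan in metabolically active cells. Arrested cells yield less than a growing control, and loosely attached ones can leave with the medium before you dissolve the crystals. Those effects could change the percentages and exaggerate actual killing, but they mostly reflect the same injury that you see under the microscope.

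You could conclude that the construct transduces R1 cells and reduces their viable mass in a dose-dependent way, with half the signal lost at roughly 7 infectious units per cell, most likely through MazF. A matched vector lacking active MazF would confirm that attribution, and a death stain that includes floating cells would separate killing from arrest. You couldn't yet claim KRAS selectivity or protection by MazE, for which you would need untransformed enterocytes at comparable transduction and a comparison without MazE.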